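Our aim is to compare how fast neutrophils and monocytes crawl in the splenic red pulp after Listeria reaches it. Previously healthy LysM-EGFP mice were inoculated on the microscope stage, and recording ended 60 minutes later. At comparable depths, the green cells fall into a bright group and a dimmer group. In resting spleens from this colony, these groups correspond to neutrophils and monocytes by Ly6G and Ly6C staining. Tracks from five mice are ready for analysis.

We will classify bright cells as neutrophils and intermediate cells as monocytes in the usual way.

That assignment fails once splenic Listeria infection is established. The two populations then express similar amounts of EGFP, and their histograms largely overlap, so green cells at foci on day one or two should be pooled unless another label identifies them. Our recordings end one hour after inoculation. This lies within the first two hours, when the resting distinction is in accepted use, and the two groups we checked by staining are still apparent.

We will measure each track's background-subtracted green intensity, comparing cells at similar depths, and place the cutoff in the valley between the two groups. Speed will be calculated as path length divided by elapsed time. For each mouse, we will take the median speed of each cell type and subtract the monocyte value from the neutrophil value. We will report the mean of these five differences with its confidence interval, treating the mouse as the unit of replication.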